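Does giving two strains the same kind of tracer make their comparison fair? A small deletion enlarges aggregates of the yeast prion protein Sup35, yet the difference vanishes when both strains carry a tagged fragment to track them. The fragment possibly attracts chaperones that help break aggregates up. In general, the effect of a mutation can depend on the tool used to observe it.

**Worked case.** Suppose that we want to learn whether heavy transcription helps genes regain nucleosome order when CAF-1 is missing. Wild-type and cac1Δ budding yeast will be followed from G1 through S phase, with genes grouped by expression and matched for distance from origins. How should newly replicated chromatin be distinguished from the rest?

Some tracer must be present while both genotypes replicate, and it may affect them unequally. The customary one, EdU, stands where the tagged fragment stood, with cac1Δ as the mutation and nucleosome order as the readout. The resemblance does not give the direction of error, however. Whereas the fragment hides a defect, EdU can add one: at 50 μM, acceptable in wild type, it can activate the checkpoint and severely disrupt S phase in cac1Δ. The evidence is qualitative and the cause unknown. Differences among genes might then reflect a stress response.

The tracer cannot simply be omitted, so mark both strains by mass, which leaves DNA chemistry unchanged. Grow them at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy, arrest in G1, and release into light medium at 23°C. Digest fixed samples with MNase, run the DNA on CsCl gradients, and collect about 20 fractions. For each expression group, compare replicated heavy-light with unreplicated heavy-heavy DNA from the same digest.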